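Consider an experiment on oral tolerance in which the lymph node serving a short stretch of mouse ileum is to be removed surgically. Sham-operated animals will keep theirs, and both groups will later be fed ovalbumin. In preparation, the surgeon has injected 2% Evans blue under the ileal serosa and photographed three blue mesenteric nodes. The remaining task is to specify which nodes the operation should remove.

The excision plan needs a sharper map. At 2%, Evans blue and Chicago blue spread along the gut, lymphatics and nodes, so removing everything blue risks taking nodes that serve other segments.

Repeat the mapping in separate anesthetized mice with black Chinese calligraphy ink, such as AMI, used as supplied. It remains near the injection site yet reaches the draining node within seconds. India ink and graphite suspension cannot replace it, because they form a local deposit without visible drainage.

Expose the nodes and begin recording. Insert a 29G needle horizontally, bevel up, and deliver 10 µl, looking for a small subserosal pocket. Follow the darkening lymphatic and photograph its node at one minute. The ileum should drain to the fourth small-intestinal node, counted from the proximal end. If good pockets produce no drainage, change the ink.

This ranking rests on qualitative observations of one brand of each ink, so confirm that your bottle gives both a compact deposit and a dark node. Then base the excision on the node it identifies.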